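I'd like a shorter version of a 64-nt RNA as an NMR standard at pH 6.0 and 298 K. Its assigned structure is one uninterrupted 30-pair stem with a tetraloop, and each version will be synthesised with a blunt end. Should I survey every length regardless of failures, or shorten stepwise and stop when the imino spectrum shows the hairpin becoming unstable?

Stopping at a failure can be risky when a cut leaves something that interferes with the remainder. A protein fragment, for instance, can escape labelling by a kinase although a smaller piece of it labels well, possibly because the extra sequence makes it misfold. Multidomain RNAs can likewise fail at one length and recover at a shorter one, probably because severed helices leave strands that pair elsewhere. Those call for cutting beyond failures and scanning single nucleotides.

That problem needs a leftover piece, and your cuts create none. With one assigned stem and blunt ends, each nucleotide leaves together with its partner, and there is no other domain to disturb. Removing more pairs just takes away stabilising stacking. Shorten stepwise, compare spectra under identical conditions, and keep the last version that gives a clean hairpin spectrum.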